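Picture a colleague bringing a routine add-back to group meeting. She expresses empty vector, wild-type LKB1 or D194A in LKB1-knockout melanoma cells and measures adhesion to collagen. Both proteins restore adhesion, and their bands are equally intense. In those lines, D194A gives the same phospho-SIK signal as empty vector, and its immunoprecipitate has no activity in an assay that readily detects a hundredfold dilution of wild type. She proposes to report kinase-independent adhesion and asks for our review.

Start by establishing whether the rescuing allele is inactive in the cells being tested, since the whole inference rests on that. Her data already do so. She uses D194A, it produces no phospho-SIK above the knockout background, and a sensitive direct assay finds no activity in it.

Rescue experiments of this kind mislead when a mutant is assumed to be dead but still works a little. K78I is the LKB1 allele to watch for, with a reported activity near 10% of wild type, and a claim resting on it alone would have to wait for a D194A comparison. Her experiment has the inactive control built in from the start.

The rest reads in the normal way. Empty vector shows the adhesion defect, wild type shows that LKB1 corrects it, and an equal amount of inactive protein corrects it too. No further allele or assay is called for. She should present the adhesion results with her expression and activity data, and report that they support a kinase-independent function of LKB1 in these cells.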